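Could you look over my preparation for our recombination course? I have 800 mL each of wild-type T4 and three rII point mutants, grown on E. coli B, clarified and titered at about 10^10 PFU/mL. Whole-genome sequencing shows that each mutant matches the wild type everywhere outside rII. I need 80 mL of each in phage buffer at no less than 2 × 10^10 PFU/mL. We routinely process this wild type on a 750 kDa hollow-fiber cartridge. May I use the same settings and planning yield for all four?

Yes, use your established process for all four.

I would hesitate if the panel included altered heads, especially a gp24 bypass strain that also lacked Hoc. That combination can lose infectivity during pumped filtration despite being retained, and I would send it through a gravity size-exclusion column unless it had passed a pilot. Your sequencing settles the matter, however. The only changes are in rII, which affects lysis behavior and growth on lambda lysogens. These mutants build the same particles as their parent, with gp24, Hoc and the major capsid protein unchanged. There is no reason to arrange special columns or separate survival pilots.

1. Record each lysate's starting volume and save a small sample for titering. Each batch contains about 8 × 10^12 PFU.
2. Prepare the cartridge as usual and equilibrate it with phage buffer.
3. Concentrate and exchange at your normal wild-type pressure, flow and number of wash volumes.
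4. Drain the retentate and recover the held-up material with a small buffer rinse, leaving room for it within the final 80 mL.
5. Decontaminate the circuit between strains with your validated procedure, or use separate flow paths. This deserves particular care, because stray wild type in an rII stock would be scored as recombinants.
6. Titer the starting samples and products in replicate on E. coli B. For the batch record, calculate recovery as (final titer × final volume)/(starting titer × starting volume).
7. Plate each mutant on a K-12 lambda lysogen to check the background of revertants or carryover.
8. Refrigerate the stocks and retiter shortly before the course.

Your target is 1.6 × 10^12 PFU per strain, which requires 20% recovery. Provided your usual wild-type yield is comfortably above that, the lysates you have are sufficient, and you can go straight to the full batches.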